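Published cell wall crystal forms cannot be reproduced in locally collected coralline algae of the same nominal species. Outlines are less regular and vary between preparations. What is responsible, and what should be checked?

Variation between preparations points first to the preparation itself, including which part of the wall each fracture happens to expose. These crystallites are tiny, relatively soluble high-magnesium calcite. Long rinses in deionised water, unbuffered fixatives and damp storage can round them, while residual organic matrix or a thick coating hides their edges. Prolonged bleaching can also loosen them.

Split one live-collected specimen to test this. Rinse one piece for a few seconds, blot it, dry it promptly and fracture it just before coating with 3 to 5 nm of iridium or platinum. Put a second through your usual method and a third through the published one, including any etching. Image several fractures of each in one session at 3 to 5 kV on a field emission SEM. Pitting and rounding suggest dissolution and call for shorter, slightly alkaline rinses. A smooth veil suggests organics, which a few minutes in dilute bleach should reduce. Streaking or outlines that change with scan direction indicate charging or drift, so improve the grounding and mounting.

If appearance varies as much within a piece as between treatments, sampling position is the likelier cause. Primary and secondary walls carry different crystals, plates seen edge on can resemble rods or grains, and older tissue may be overgrown or bored. Fracture along the filaments and match the published tissue (usually epithallus and meristem), layer, orientation and scale. In Lithophyllum, also try the hypothallus, at the base or overgrowing a buried conceptacle, where primary rhomboids can be regular even when other tissues look granular. This may not hold in all material, so compare tissues within one specimen.

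If the form is consistent but still wrong, check identity. Coralline names based on morphology often cover several species, sometimes in different genera. Sequence psbA from the very crust you imaged, keeping a piece in silica gel before any treatment, and see whether the published material was sequenced too.

Only then would I attribute the difference to local growth conditions. Published figures usually show the clearest examples, so score about ten fields per specimen blind and ask the authors for typical images before deciding that yours disagree.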